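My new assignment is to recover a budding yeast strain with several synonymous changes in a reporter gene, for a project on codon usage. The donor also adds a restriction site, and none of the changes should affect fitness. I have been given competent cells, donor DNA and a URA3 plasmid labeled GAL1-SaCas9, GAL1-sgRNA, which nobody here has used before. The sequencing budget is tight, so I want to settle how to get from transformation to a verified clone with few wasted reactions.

GAL1 appears twice on that label, which changes how I should pick. My instinct with a silent edit would be to take the most vigorous colonies. However, duplicate promoters can recombine, and the likely product is a plasmid that still supplies URA3 but no longer edits. Its host grows quickly. A cell with the whole plasmid pays for making nuclease and mending DNA, so the clone I want will probably look unimpressive.

First, I will open the map and make sure the label really means two promoter copies.

Second, I will spread several dilutions of the transformation on uracil dropout medium with galactose, so that I have a plate where crowding cannot explain size. I will allow four to five days at 30°C for the slow colonies to become pickable.

Third, and most important, I will choose twelve small, isolated colonies as my candidates and log their size before restreaking. I will add four large ones purely for comparison. The pattern is known only from closely related vectors, and I need to see how strong it is in ours.

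Fourth, I will do PCR from outside the donor arms, digest the products to detect the new site, and sequence only unambiguous positives. Being small only raises a colony's odds.

Fifth, I will call the edited share of small colonies p. For 95% odds of at least one success in a later batch, I need ln(0.05)/ln(1 − p) picks, rounded upward. A share of one quarter would mean eleven.

Finally, I will let the verified clone lose its plasmid and check its growth against the starting strain. Lasting slowness would point to something else, such as a petite or an edit that is less neutral than we assumed.

Should large colonies turn up on my no-donor plate, recombination could explain them, so they would not establish that the guide is dead.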